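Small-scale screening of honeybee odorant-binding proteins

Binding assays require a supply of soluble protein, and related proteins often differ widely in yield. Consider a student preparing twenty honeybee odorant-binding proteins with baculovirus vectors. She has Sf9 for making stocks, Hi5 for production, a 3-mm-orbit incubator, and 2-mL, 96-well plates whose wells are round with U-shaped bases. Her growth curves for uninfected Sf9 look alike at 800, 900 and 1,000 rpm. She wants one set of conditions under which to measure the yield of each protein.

The appropriate setting, about 1,200 rpm, lies above her entire range. Similar growth curves invite the conclusion that mixing is already ample and that the lowest speed is the kindest. They show only that small, healthy Sf9 are easy to suspend.

For otherwise similar cells, settling velocities follow v₂/v₁ = (D₂/D₁)², where D is cell diameter. Swelling from 16 to 20 µm during infection thus makes a cell descend about 1.6 times as fast. Both infected Sf9 and the naturally larger Hi5 tend to sediment at her speeds. The harm can begin while stocks are being made, so speeding up only the production plate is insufficient.

First, she should confirm the orbit diameter and adopt 1,200 rpm for growing, transfecting, amplifying and expressing, with no reduction after infection. Suitable volumes are 1.0 mL for amplification and 0.5 mL for expression. The plates need breathable seals, 27 °C and roughly 70% relative humidity. Evaporation limits each incubation to about four days.

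Second, she should test the demanding cells, namely Hi5 and visibly swollen Sf9, at those volumes. As soon as the platform stops, she examines the bottoms and samples near the surface. She then resuspends the cells and samples at the same depth. A deposit, or a greater count after mixing, signals settling. Any new speed series should straddle the target, as 1,000, 1,200 and 1,400 rpm do. The chosen speed must prevent sediment without lowering viability or wetting the seal.

Third, she should measure titers and yields beside flask controls. Scattered results call for a suspension check before any construct is blamed. A fluorescent reporter identifies poorly infected wells, and amplifying once more can reduce the differences.

These checks matter because the recommendation derives from one laboratory, and losses at slower speeds have not been quantified. It cannot be assumed for square wells, other orbits or volumes beyond 0.5-1.0 mL.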